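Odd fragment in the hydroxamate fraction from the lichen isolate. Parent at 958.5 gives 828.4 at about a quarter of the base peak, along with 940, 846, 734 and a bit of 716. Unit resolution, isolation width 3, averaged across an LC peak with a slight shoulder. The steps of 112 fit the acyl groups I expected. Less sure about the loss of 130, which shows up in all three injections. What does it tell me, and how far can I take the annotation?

It may reveal the acyl geometry, but yours is ambiguous. Three injections show it is reproducible, but leave three explanations open:

1. Anhydromevalonyl plus water (130.063) is a minor loss from cis desferrirhodin, which mainly sheds successive acyl groups (846, 734, 622).
2. Internal N-hydroxyornithine (130.074) is lost from trans desferrirubin with all three acyl groups retained. Expect 828 above roughly half the base peak, plus 716 and weaker 759 and 629.
3. A co-isolated compound could supply 828. Your intermediate intensity and shoulder could mean both isomers are present.

Start by overlaying the 828, 846 and 734 traces in your existing data. If their ratios change across the shoulder, suspect an isomer or contaminant, and rerun with isolation width 1, a shallower gradient and several collision energies.

Accurate-mass MS/MS near 100,000 resolving power best separates the first two. For a parent at 958.473, they predict 828.410 and 828.399, only 13 ppm apart, so ask for fresh calibration, measure the loss from the parent, and use 846.420 as an internal check. Failing that, MS3 producing 828 from 846 or 940 would support sequential loss.

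For now, write "putative desferrirubin or isomer, loss of 130 unresolved." A strong, confirmed 130.074 loss would support "trans by MS/MS," and a sparse acyl-loss series cis. This rule is established for few compounds, so a firm name or a persistently intermediate pattern takes matching standards or NMR.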